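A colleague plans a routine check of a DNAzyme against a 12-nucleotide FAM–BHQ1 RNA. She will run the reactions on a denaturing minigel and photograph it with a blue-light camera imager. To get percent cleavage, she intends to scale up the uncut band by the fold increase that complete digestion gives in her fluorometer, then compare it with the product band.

That scaling risks badly understating cleavage. On 20% denaturing gels in 1× TBE, one such probe is over half as bright intact as cut, so a sevenfold adjustment turns 50% cleavage into about 20%. Skipping adjustment reads somewhat high. She should check her own setup by imaging equal amounts of uncut and fully cut probe in an unstained gel. Dividing the background-subtracted product signal by the uncut signal gives f. She should then report P/(P + f × S), with P and S being each sample's product and uncut intensities.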